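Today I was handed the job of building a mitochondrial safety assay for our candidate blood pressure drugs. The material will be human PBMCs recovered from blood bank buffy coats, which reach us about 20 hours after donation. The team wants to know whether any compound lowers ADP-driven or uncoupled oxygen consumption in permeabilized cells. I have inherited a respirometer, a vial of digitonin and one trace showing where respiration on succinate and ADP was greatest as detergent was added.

I should pick the digitonin dose from full runs on untreated cells, looking for uncoupled capacity (E) about equal to ADP-driven capacity (P), with both high. The inherited trace only gives me a ceiling to stay under. PBMCs respond biphasically in that titration, and the dose at the summit pushes E below P. My controls would be inhibited before I had tested any drug.

My procedure will be as follows.

1. I will use healthy donor cells at the same age as the screening material, within 24 hours of donation, because stored cells tolerate less digitonin.
2. I will fill each 2 mL chamber with at least 5 million cells/mL, since sparse suspensions can give low capacities.
3. I will try 2, 3, 4, 5 and 6 µg per million cells separately, adding each with pyruvate and malate and waiting about 15 minutes.
4. I will record P after ADP, glutamate and succinate, then approach E with small FCCP additions to avoid overshooting. Oligomycin stays out because it can depress E.
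5. I will add rotenone and antimycin A and subtract the remainder from both readings.
6. I will take the dose with E/P closest to 1 among those that preserve high rates.

If E comes out above P, I have probably left some cells sealed, so that FCCP gets in and ADP does not. If E comes out below P, I have probably added too much, since the respiratory chain just demonstrated that it could go faster. If both are down compared with lower doses, I will reject that dose regardless of the ratio.

The approach rests on one laboratory's experience, and the inhibition is unexplained, so I will confirm it on several buffy coats and whenever the lot changes. During screening I will flag E/P or P/E below 0.8 and document any exclusions. A compound might really restrict phosphorylation, so I will check odd results at neighboring digitonin doses without tuning the difference away.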